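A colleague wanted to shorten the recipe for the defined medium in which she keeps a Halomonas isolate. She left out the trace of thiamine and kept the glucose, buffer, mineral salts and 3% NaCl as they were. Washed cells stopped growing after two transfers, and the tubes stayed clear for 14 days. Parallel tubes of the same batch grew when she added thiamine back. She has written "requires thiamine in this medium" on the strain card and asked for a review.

Her conclusion is sound. A nutrient claim for Halomonas deserves suspicion when growth fails after a change of base medium, such as a move from Marine Broth to LB at the same NaCl concentration. The salt requirement can shift with the base and is often higher in LB. In that situation, one tries LB with 8% total NaCl, and 2% as the fallback, before looking for a missing ingredient.

Here the base and all its salts stayed the same. Removing a trace of vitamin makes no meaningful difference to salinity, and the growing tubes show that 3% NaCl is adequate in this very recipe. She has also done the test that a nutrient claim needs, because adding the single component restored growth in the same batch.

She should proceed as usual, with no extra salt series. Thiamine stays in the recipe, and the card should give its concentration along with the base medium and NaCl level. A routine subculture of the supplemented tubes will confirm that growth persists.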